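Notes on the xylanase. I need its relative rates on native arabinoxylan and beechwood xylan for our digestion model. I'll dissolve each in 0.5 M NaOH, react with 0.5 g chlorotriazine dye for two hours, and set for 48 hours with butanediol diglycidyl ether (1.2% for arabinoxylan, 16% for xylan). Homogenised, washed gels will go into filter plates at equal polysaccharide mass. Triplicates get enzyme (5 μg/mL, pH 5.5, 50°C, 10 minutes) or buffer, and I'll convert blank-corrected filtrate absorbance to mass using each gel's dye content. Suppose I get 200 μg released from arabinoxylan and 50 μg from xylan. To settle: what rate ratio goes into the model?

Your numbers give 20 versus 5 μg per minute, or 4:1, for release of dyed fragments from these two gels. To carry that over to the native polymers, the preparation would have to affect both about equally.

The main obstacle is the crosslinker, which is about thirteen times higher for the xylan. Butanediol diglycidyl ether modifies the backbone hydroxyls, interrupting the stretches that the xylanase needs to bind. It also tightens the mesh, restricting enzyme entry, and increases the number of cuts needed before a fragment comes free. Anything cleaved but still tethered stays on the filter and goes uncounted. Actual crosslink density needn't scale directly with the recipe, and shorter xylan chains may need more reagent just to gel, but a difference this large could plausibly account for the whole fourfold gap. Correcting for dye content and loading equal masses doesn't remove it.

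The alkali and dye also move you away from the native materials. Treatment with 0.5 M NaOH strips any acetyl and feruloyl esters, while bound dye adds bulky substituents. Ester loss matters little if your stocks were already alkali-extracted, but could matter considerably if the model concerns intact dietary arabinoxylan. I would still expect unequal crosslinking to be the larger bias, probably making the xylan look too resistant.

So don't put 4:1 into the model. These data don't determine a native ratio, and the true value is probably lower, possibly even favouring beechwood xylan. Measure initial rates on the undyed, uncrosslinked polymers using a reducing-sugar assay such as PAHBAH or BCA, with substrate blanks and a time course to confirm linearity. Use the pH, temperature and substrate concentrations your model represents, ideally spanning enough concentrations to fit Km and Vmax for each, and take the ratio from those measurements.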